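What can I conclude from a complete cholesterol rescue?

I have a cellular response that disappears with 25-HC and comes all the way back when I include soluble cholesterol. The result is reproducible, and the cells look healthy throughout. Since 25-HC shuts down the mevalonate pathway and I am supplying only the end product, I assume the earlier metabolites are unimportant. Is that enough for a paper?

You could be excluding metabolites that your rescued cells are making again. In some cells, cholesterol reverses 25-HC's suppression of SREBP-2 targets; how widely this happens is uncertain.

Do qPCR for HMGCS1, FDFT1, DHCR7 and LDLR with vehicle, either compound and, crucially, both. For each replicate, divide 2^−(target Ct − reference Ct) by its vehicle counterpart. A response that returns with the genes still down probably reflects bypass. When both return, even a perfect rescue cannot tell replenished cholesterol from resumed synthesis or neutralised 25-HC.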